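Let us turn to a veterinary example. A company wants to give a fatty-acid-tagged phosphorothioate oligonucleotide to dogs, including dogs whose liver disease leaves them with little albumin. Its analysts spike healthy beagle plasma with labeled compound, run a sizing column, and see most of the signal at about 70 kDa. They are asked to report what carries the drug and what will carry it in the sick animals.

A hasty report would say albumin now and lipoproteins later, and neither claim follows. Your column cannot distinguish albumin from histidine-rich glycoprotein, which grips the backbone itself and could hold that peak in place. So measure Kd for both proteins, transferrin and the lipoproteins. Divide each carrier's binding-site concentration in the sick dogs by its Kd, and call that w. Its share is roughly w/(1 + Σw). Notice how tight binding can make up for scarcity. This is unconfirmed in dogs, so run their plasma and test your leading candidate by depletion and add-back.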